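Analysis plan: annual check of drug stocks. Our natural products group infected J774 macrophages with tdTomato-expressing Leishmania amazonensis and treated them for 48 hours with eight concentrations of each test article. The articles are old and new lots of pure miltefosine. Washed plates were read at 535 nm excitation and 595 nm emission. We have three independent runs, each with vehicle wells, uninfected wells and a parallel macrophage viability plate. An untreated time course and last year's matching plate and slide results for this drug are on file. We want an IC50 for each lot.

The usual approach is to treat blank-corrected red fluorescence as parasite burden, and its flaw is that any light from the test compound also counts as parasites. This matters for flavonol aglycones such as galangin and fisetin. At tens of micromolar, they can leave a background in macrophages that survives washing and blank subtraction, so their IC50s should come from counts of stained amastigotes.

Here, every treated well contains only miltefosine. It is not a flavonol, it does not fluoresce in this channel, and its plate readings have already agreed with microscopy in this laboratory. We will therefore analyze the fluorescence as usual, with no additional slides.

1. Confirm from the untreated time course that the 48-hour endpoint precedes any substantial decline in signal. Check that infected vehicle wells read well above uninfected wells in each run.
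2. Subtract the mean reading of the uninfected wells from every infected well on the same plate.
3. Calculate percent inhibition as 100 × (1 − corrected treated signal/corrected vehicle signal), using each plate's own vehicle mean.
4. Plot inhibition against log concentration, and confirm that each lot has points on both sides of 50%. If a lot does not, report the observed inhibition and repeat it over a wider range.
5. Fit a sigmoidal curve by nonlinear regression for each lot in each run. Report each lot's geometric mean IC50 with a confidence interval.
6. Calculate the ratio of the new lot's IC50 to the old lot's within each run, and summarize it across runs.
7. Fit the CC50, the concentration that halves macrophage viability over the same 48 hours, and report selectivity as CC50/IC50. Give a lower bound if viability never falls to half.

The fluorescence IC50s will be the final values entered in the stock records.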